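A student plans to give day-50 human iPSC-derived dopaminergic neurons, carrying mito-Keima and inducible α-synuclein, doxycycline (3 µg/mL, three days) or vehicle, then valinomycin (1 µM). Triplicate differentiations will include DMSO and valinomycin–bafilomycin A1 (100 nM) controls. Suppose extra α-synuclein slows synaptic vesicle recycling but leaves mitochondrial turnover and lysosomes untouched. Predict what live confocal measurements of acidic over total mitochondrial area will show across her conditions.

I'll begin with what moves this readout. Mito-Keima shifts its excitation when mitochondria reach acidic lysosomes, so acidic over total area depends on mitochondrial delivery and lysosomal function. By the premise, α-synuclein alters neither, and slower vesicle recycling would not itself register.

What else differs between the induced and uninduced cultures? Only one receives doxycycline, so any effect of the drug would not cancel against vehicle. It can inhibit mitochondrial translation, and 3 µg/mL for three days could cause mild stress or a small shift in basal turnover. To mimic a mitophagy defect, though, it would have to substantially weaken depolarisation or the response to it. Valinomycin at 1 µM collapses the membrane potential directly by carrying potassium, while PINK1, parkin and the autophagy machinery are made on cytosolic ribosomes. Existing respiratory complexes also turn over slowly in these non-dividing cells. I therefore think an appreciable block is unlikely. Doxycycline-treated neurons lacking the inducible construct would be the way to investigate an unexpected gap.

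I also wonder about the denominator, since valinomycin swells and fragments mitochondria, changing their segmented area relative to DMSO. That could affect the apparent size of the response. However, it should happen equally with and without induction, and also under bafilomycin, and a shape change alone does not produce the acidic Keima spectrum. For the α-synuclein comparison, I expect that error really does cancel.

I predict a low acidic fraction in both DMSO groups and a clear rise over hours of valinomycin treatment, of about the same size with doxycycline or vehicle. Bafilomycin should hold both groups near or below baseline by preventing lysosomal acidification. She should see no meaningful effect of α-synuclein induction in any treatment, correctly reflecting intact mitophagy while leaving the synaptic defect unmeasured.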